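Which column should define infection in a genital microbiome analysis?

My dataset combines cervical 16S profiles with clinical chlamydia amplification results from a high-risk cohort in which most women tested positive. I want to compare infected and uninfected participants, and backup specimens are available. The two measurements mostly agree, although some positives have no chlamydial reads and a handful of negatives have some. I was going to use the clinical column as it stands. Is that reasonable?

Retest the negatives who have reads before accepting them as controls. Use replicate Chlamydia trachomatis qPCR on independently extracted backup specimens, including endometrial ones if you have them. Run blanks and double-negative women too, because confirmation means little if they amplify just as often.

The clinical assay's excellent detection limit does not protect against sampling misses. The share of negatives who are infected is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is sensitivity and Sp is specificity. Assuming 95% sensitivity and almost perfect specificity, that is about 10% at 70% prevalence, against 0.3% at 5%. Try your own prevalence with several sensitivities. If your handful fits, most are likely to be real infections. The evidence for this is sparse, so let the qPCR decide, and suspect contamination if blanks have similar reads or the reads follow high-burden neighbors.

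Create a new column that counts confirmed women as infected, and keep the clinical column for a sensitivity analysis. Positives without reads stay positive, because 16S often misses chlamydia.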